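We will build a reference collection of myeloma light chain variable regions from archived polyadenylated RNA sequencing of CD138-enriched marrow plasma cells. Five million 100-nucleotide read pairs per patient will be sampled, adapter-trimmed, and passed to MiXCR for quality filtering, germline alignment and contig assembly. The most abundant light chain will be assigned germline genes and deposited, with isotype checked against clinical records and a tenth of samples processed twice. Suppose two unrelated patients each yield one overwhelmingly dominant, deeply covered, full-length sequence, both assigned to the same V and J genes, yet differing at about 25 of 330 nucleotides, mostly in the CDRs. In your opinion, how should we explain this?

Your two sequences differ at about 7.6% of positions, so I would first ask whether processing could create that much difference. Sequencing errors are far too rare to put 25 changes into a deeply covered consensus. Misassembly is conceivable with 100-nucleotide reads, but it needs competing transcripts at substantial abundance, and each sample has one overwhelmingly dominant chain. Neither readily explains the concentration in the CDRs.

The shared V and J might also suggest cross-contamination or a sample mix-up. However, that would give identical or nearly identical sequences. Sharing genes is unsurprising, because light chains have a limited repertoire, no D segment and strongly uneven gene usage.

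Myeloma arises from cells that have passed through a germinal centre, so each clone carries its own largely fixed set of somatic mutations. Roughly 12 or 13 per patient, about 4% from germline, would account for your difference and is quite ordinary. Mutation hotspots and selection to preserve the framework favour changes in the CDRs.

I would explain these as two independent clones that used the same V and J genes and then underwent separate somatic hypermutation, with perhaps a few differences from inherited alleles and the V–J junction. Deposit both as distinct, patient-specific sequences.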